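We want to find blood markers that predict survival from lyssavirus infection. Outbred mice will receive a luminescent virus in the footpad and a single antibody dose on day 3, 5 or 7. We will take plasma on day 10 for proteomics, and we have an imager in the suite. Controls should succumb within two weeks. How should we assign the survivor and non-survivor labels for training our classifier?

Your labels are meant to describe final fates, yet they follow an intervention that can change when a fate becomes visible. Wherever a temporary brake is applied to something that keeps reproducing, the apparent successes include failures that have yet to arrive.

The antibody is such a brake, and virus can go on replicating in the footpad while the brain looks clear. If you label mice when the controls die, some destined to relapse may enter the survivor class. Your classifier could then learn markers of slow disease, which you would publish as markers of survival.

One dose can postpone illness without preventing it, even in immunocompetent animals. Viral resurgence can occur two to three weeks after treatment, and getting through that window is no guarantee, since mice can die over two months after infection. Experience is mixed across laboratories, so establish how often it happens in yours.

Freeze the plasma and leave the labels open for about four months, imaging footpad, spine and brain regularly. Count every rabies-like humane endpoint as non-survival, however late, and record residual brain RNA in the rest by quantitative RT-PCR. Examine each dosing day separately before pooling. Earlier doses tend to protect more mice, but sparse contrary evidence means you should confirm the order from your final labels.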